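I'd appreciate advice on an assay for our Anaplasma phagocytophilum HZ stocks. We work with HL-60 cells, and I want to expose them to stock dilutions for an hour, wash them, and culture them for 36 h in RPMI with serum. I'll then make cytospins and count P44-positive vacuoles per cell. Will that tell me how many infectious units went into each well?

Taken at face value, your cytospins might miss original infections and include later ones. This bacterium can leave its vacuoles and infect neighboring cells before a count is made. Whether HZ does so in HL-60 cells by 36 h needs checking, so I would proceed this way.

1. Transfer cell-free medium to fresh cells at intervals to learn when infectious progeny emerge.
2. Infect three parallel groups at a low dose. About two hours ahead of that emergence, fix the first. Give the second chloramphenicol at 34 µg/mL (105 µM) as your first attempt at blocking release, and give the third vehicle.
3. Fix the remaining groups at 36 h. Compare total vacuoles, multiplying vacuoles per cell by cell number to allow for division.

Adopt the drug if it alone maintains the early total. Go without it if all totals match and you see no emptied vacuoles. If the treated group loses vacuoles or gains secondary clusters, verify your drug stock and move the addition forward.

If you can't fit in this comparison, include chloramphenicol. Under the conditions you settle on, take total vacuoles per well as the infectious units delivered.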